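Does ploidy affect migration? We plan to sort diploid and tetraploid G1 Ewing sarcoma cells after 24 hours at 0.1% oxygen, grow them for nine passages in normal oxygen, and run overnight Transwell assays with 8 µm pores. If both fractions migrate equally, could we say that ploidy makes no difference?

Best answer: Both groups share a stressful prehistory, and states acquired before an assay can mask differences within it. A bacterial shape mutant can colonize mice nearly as well as its parent when both come from overnight cultures, yet fare much worse when both start out actively growing.

Your prehistory is hypoxia. In at least one Ewing line, exposed diploids develop tetraploid-like nuclei within six to ten passages, possibly through delayed cytokinesis failure. You might compare two enlarged populations and wrongly dismiss ploidy.

Sorting doesn't wipe out the exposure, so equal migration wouldn't settle it. Sort both fractions from never-hypoxic cultures as well, and use those diploids, which stay stable, as your passage-matched reference. Check nuclear area and DNA content in all four after sorting and at the assay passage. If you need exposed cells that are still diploid, assay them early and verify them.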